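A slow response and an absent one give the same reading if measured soon enough. Morpholinos, which make cells omit a segment of RNA, act within days in flat cultures but build up their effect over weeks in retinal organoids, possibly owing to slow uptake. An early assay makes an effective one look feeble.

Harm can be overlooked as easily. Certain bone ceramics appear gentle to red blood cells for the customary hour and then rupture many within a day, perhaps through released ions or rising pH. Both assays end before the effect matures.

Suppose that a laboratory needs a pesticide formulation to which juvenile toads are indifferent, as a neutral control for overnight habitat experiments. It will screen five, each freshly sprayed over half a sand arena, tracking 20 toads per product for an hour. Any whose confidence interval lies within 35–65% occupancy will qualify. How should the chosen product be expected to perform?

A brief screen is here certifying lasting inactivity, so delayed effects will slip through. Like the ceramic, a formulation may pass merely because the toads have not yet reacted. The supposed control could then repel them overnight.

Occupancy near 50% in the first hour is compatible with 25% or less over a day, and the early interval sets no bound on that decline. Denser tracking cannot help. The laboratory should screen for 24 hours, with infrared during darkness and positions scored quarter-hourly, and apply its criterion only once cumulative occupancy has stabilized.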